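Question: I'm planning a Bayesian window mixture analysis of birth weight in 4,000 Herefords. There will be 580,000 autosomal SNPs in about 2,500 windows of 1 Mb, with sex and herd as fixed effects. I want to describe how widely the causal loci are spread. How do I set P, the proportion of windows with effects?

Best answer: You are asking how sparse a signal is when unknowns greatly outnumber measurements. In that position sparse signals can appear widespread, probably because spare coefficients soak up error.

Your spare coefficients are the 230 or so SNPs in each window that has no causal locus. Estimated directly under a common variance, P can approach one, exaggerating the very spread you want to describe. Under window-specific variances it stays about where you start it, so you would publish your own guess.

Learn P at low density and fix it at high density. Thin evenly to about 50,000 SNPs, which doesn't move the causal loci. Fit a common variance with prior mean Va/(H × P₀ × W × k), where Va is additive variance, H mean heterozygosity, P₀ the starting value, W the window count, and k = 10 the expected SNPs per included window. Start at both 0.04 and 0.4, and distrust estimates that track those values or near one. The evidence is limited to simulations, so test recovery of a known P on your genotypes. Finally, restore all SNPs, fix P at the pilot mean, and recalculate the prior with k = 2.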